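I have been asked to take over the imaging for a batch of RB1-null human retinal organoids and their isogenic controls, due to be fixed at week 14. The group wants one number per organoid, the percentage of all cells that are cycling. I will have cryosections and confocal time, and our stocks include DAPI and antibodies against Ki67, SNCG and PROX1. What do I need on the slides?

Most people would reach for Ki67 and DAPI, so I will start there and ask whether this genotype demands more.

The trouble I know of in RB1-null organoids comes when a dividing cell is given a name. Proliferating cone precursors express SNCG and PROX1, so pairing either with Ki67 makes them look like dividing ganglion or horizontal cells. If I were reporting those neurons, I would need a cone marker in the same cell.

But the number I owe the group covers all cells. A Ki67+ nucleus belongs in my numerator whether it sits in a cone precursor, a progenitor or anything else, and every nucleus belongs in my denominator. Lineage never enters the calculation, so the simple stain is sufficient and the other two antibodies can stay in the freezer.

I will stain for Ki67 and DAPI, sample fields evenly across each organoid, and keep the imaging settings the same for both genotypes. Then I will divide Ki67+ nuclei by total nuclei and multiply by 100.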